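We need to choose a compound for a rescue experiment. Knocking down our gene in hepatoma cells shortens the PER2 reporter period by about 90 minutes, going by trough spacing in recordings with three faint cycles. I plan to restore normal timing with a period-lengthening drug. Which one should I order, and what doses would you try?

Before ordering, confirm that there is shortening to rescue. Faint cycles can change shape, moving troughs enough to give a significant effect in the wrong direction. Over one shared window, estimate each trace's period from a damped cosine fit and from the spacing of peaks, troughs, upward mean-crossings, and downward mean-crossings. Test knockdown against control separately for each, with Bonferroni correction. If all indicate shortening, titrate a lengthening drug against that range. Support from troughs alone is tentative. If significant results conflict, the direction is unresolved, so try a second reporter before choosing any compound.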